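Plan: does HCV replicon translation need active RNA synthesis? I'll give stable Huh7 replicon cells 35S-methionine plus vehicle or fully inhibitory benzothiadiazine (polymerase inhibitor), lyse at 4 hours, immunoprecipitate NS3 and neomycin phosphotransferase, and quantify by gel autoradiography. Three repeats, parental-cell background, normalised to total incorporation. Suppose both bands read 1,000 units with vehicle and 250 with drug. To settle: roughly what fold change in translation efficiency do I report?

Metabolic labelling works as a measure of translation efficiency for ordinary cellular messages when template abundance holds steady and the product survives the labelling period. A replicon differs because its message is made by the very polymerase being inhibited, so the drug could lower labelling simply by depleting templates.

The size of that effect depends on RNA decay. Replicon RNA typically declines with a half-life of roughly 10 hours or more after synthesis stops. At that rate, about 76% remains at 4 hours, and the average over the labelling period is about 87%. Depletion alone would therefore reduce 1,000 units to roughly 870. Reaching 250 would require a half-life near 40 minutes, which is implausible for the bulk RNA. A small, newly made fraction could supply most of the translation and turn over faster, but that would itself be a dependence of translation on ongoing synthesis.

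Product stability is the other requirement. NS3 and neomycin phosphotransferase are reasonably stable over 4 hours, and a polymerase inhibitor is unlikely to accelerate degradation of two unrelated proteins equally. Normalising to total incorporation already accounts for general changes in label uptake or protein synthesis.

The result to report is an approximately fourfold decrease in replicon translation, to 25% of vehicle. Allowing for likely RNA loss gives roughly 3.5-fold per replicon RNA, an estimate that parallel RT-qPCR could refine. Efficient translation therefore depends substantially on active RNA synthesis.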